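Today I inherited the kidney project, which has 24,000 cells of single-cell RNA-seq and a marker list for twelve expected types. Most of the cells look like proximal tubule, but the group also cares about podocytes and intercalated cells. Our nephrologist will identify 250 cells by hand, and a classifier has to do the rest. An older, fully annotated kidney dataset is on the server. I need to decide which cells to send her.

I want her time to go where the model is unsure. My first instinct is to stay near the 75th percentile of uncertainty, since the strangest cells might be doublets. But on filtered data that tends to be worse than drawing cells at random. Perhaps it misses the rare types in the tail while also giving up broad coverage, though that explanation is untested. So I will treat cleaning as its own job and then take the very top.

First I'll run a doublet detector and remove what it flags. For a starting set, I'll go round the twelve types, each time taking the unused cell with the highest mean expression of that type's markers, until she has about 20 to label. A random start could easily contain no podocytes.

Next I'll fit a random forest on about 20 principal components, since it generally picks better training cells than logistic regression. Each unlabeled cell gets an entropy from its predicted probabilities, H = −Σ p log₂ p. She labels the ten highest, I refit, and we continue for 23 rounds. If one looks like two cells stuck together, she rejects it and gets the next in line.

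I'll tally the types as they come in. If intercalated cells are absent from training, the forest might confidently call them principal cells and never ask about them.

Before booking her time, I can rehearse on the older dataset. I'll use about ten train-test splits and compare held-out balanced accuracy against random selection, with 250 labels each. That will tell me the size of any gain. Any gentler cutoff, even the 95th percentile, must pass the same check. The rehearsal assumes clean cells and trustworthy labels, so it won't tell me what happens if either fails.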